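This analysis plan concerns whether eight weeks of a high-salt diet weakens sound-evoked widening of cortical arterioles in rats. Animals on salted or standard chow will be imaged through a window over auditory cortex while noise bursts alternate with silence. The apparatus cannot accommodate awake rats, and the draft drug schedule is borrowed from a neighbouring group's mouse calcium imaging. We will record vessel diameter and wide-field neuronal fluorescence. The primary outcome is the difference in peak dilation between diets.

Remove any chlorprothixene from the schedule, including premedication, and pilot about 1% isoflurane alone, confirming adequate anaesthesia. In mice, chlorprothixene can nearly eliminate dilation while sparing wide-field calcium responses, which could conceal a dietary effect. Light isoflurane delays but preserves or enhances dilation, although blunting is reported above roughly 1.5%. Both groups will receive identical dosing, and pilot traces will set the peak window. We will compare 100 × (peak − baseline) / baseline from trial averages. The evidence is mixed and may not transfer to rats, so first verify that control dilation clearly exceeds silent-trial fluctuations.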